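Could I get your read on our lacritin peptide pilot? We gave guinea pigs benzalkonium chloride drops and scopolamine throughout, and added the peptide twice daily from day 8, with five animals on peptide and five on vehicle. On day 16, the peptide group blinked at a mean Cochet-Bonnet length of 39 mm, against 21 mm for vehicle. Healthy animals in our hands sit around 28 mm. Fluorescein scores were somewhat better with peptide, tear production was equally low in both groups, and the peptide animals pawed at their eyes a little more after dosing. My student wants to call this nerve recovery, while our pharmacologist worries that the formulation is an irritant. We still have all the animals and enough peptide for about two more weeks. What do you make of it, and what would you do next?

I wouldn't call it recovery or irritation yet. A longer filament delivers less force, so your peptide animals are more sensitive than healthy ones, while the vehicle animals are somewhat numb. With 0.2% benzalkonium plus scopolamine, guinea pig corneas tend to be numb around day 10 and hypersensitive by day 21, despite continued dosing. If that's your regimen, day 16 may catch the groups at different stages, with faster healing bringing the peptide animals into the painful phase sooner. The crossover timing is uncertain, and better staining doesn't exclude stinging. With five per group, check that one or two animals aren't driving the mean.

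I'd use the remaining two weeks like this:

1. Repeat the thresholds blinded, before the morning dose and about 30 and 120 minutes after it. A transient rise points to an acute drop effect, while high predose values suggest a lasting change.
2. Compare the pH and osmolality of peptide and vehicle, and check endotoxin and counterion content. Residual trifluoroacetate can acidify a weakly buffered solution, so adjust the pH or exchange the salt if needed.
3. Give peptide to one eye and vehicle to the other in three or four healthy animals, counting blinks and wipes for five minutes. A reaction to peptide alone supports your pharmacologist. If it's negative, do the same comparison once in the vehicle group, since damaged corneas sting more readily.
4. Continue treatment to about day 28, tracking thresholds, staining, edema and spontaneous eye closure. If vehicle animals catch up, the gap was probably timing. If peptide animals remain more sensitive, withdraw peptide for four or five days, maintaining the injury regimen throughout. A rapid fall suggests a drug or formulation effect, whereas persistence could be altered nerves or the model itself.
5. Finish with beta III tubulin whole mounts, scoring subbasal nerve density blind and including healthy corneas.

Greater nerve density than vehicle, with thresholds settling near 28 mm while vehicle animals turn hypersensitive, would support recovery, provided there is no corneal deterioration or excess pawing. Greater density with persistent hypersensitivity would mean regrowth that may be painful. The unchanged tear production tells you little, because scopolamine would probably mask any secretory benefit.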